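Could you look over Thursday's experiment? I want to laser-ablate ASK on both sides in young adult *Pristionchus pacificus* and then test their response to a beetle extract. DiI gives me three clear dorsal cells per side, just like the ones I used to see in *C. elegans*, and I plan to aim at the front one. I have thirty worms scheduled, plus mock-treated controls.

Your likely target is the middle cell. In *P. pacificus*, the putative ADF fills and ASI does not, so the familiar-looking row reads ADF, ASK, ADL. Aiming in front would probably kill ADF, recognizable by two cilia on a bulbous base.

Because staining can switch between homologs, establish ADL before firing. Its axon misses the amphid commissure, enters the nerve ring laterally and forks. DiO should mark that same posterior cell, alone among the three. Ablate its immediate anterior neighbor. These names remain provisional, so verify beforehand that *Ppa-odr-3* labels your target.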